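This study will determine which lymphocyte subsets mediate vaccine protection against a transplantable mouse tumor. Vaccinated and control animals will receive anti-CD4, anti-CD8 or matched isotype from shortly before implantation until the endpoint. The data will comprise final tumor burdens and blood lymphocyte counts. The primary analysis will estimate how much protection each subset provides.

Antibody will be circulating when the tumor is implanted. A tumor of any lineage might carry the target, and its direct suppression could disguise lost immunity despite isotype controls.

We will therefore first stain the challenge stock and tumor from untreated mice with each depleting clone, excluding host lymphocytes. Negative results will permit ordinary depletion analysis. For positive targets, we will instead validate and compare transfers of negatively selected donor T cells, with and without that subset, into naive recipients before challenge. Unchanged or improved protection under depletion will be classed as inconclusive unless direct action is excluded.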